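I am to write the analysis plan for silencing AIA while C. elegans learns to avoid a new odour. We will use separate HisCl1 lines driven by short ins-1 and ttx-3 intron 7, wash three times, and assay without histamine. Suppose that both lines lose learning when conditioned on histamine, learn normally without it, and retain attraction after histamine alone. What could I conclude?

Lingering drug might spoil chemotaxis, but normal attraction after histamine alone would dispose of that objection. The subtler issue is judging one component by the performance of the entire system. Where a backup can carry the load, performance holds and the component is undervalued. That is probably why these restricted drivers leave butanone learning intact, and why finding AIA's role there takes a broader line with HisCl1 subsequently knocked down in AIA.

For a backup to fool me, though, learning would have to survive. In the supposed result it fails, with two independent drivers aimed at the same cell. Nothing is covering adequately for AIA, and their agreement makes stray expression an unlikely explanation.

I would conclude that AIA activity is needed during conditioning with this odour. I'll specify a two-way ANOVA for each line, testing the odour-by-histamine interaction, and report that result from the restricted lines without building any more strains.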